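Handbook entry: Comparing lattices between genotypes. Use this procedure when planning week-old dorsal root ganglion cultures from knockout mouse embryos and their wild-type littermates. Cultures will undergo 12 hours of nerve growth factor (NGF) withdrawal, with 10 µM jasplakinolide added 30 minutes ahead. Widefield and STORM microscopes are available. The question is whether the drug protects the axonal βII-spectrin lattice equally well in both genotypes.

In ordinary cultures of these neurons, the drug maintains periodicity but leaves some stretches without spectrin staining, whereas 12 hours of withdrawal alone reduces periodicity and spares coverage. Equal periodicity scores could therefore hide unequal protection.

1. Prepare drug and vehicle cultures, with and without NGF, for each genotype. The knockout needs its own baseline because it may respond differently.
2. Co-stain βII-spectrin and βIII-tubulin, and pick unbundled distal axons by tubulin alone. This keeps axons with gaps in the sample.
3. Binarize both widefield channels, thin the tubulin mask to centerlines, and register it to the spectrin image. Divide spectrin-positive length by total length to capture missing staining.
4. Verify that tubulin is continuous and focused across gaps, to exclude breaks and focus errors.
5. Score STORM periodicity separately, and record how you treated empty segments. Including them confuses absence with disorder, while dropping them limits the score to stained regions.
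6. Compare the genotypes on both measures against their vehicle controls, and base your verdict on the pair.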